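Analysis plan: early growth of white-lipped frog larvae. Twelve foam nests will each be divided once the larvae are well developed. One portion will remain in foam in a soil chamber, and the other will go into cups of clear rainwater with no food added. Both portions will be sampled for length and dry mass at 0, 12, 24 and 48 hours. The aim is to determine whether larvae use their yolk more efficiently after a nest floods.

Larvae this advanced can probably swallow, and even clear rainwater carries microbes and debris that could add mass wrongly credited to yolk. Before drying any specimen from either group, we will therefore inspect its gut under a dissecting microscope and separately record yolk, foreign contents and feces, judged against nestmates left in foam. Efficiency (dry tissue gained divided by dry yolk lost, excluding gut contents) will be calculated only for ages before ingestion begins. Because feeding's contribution is unknown, an advantage arising afterward will be reported as greater growth in water, possibly from yolk use, feeding or both.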